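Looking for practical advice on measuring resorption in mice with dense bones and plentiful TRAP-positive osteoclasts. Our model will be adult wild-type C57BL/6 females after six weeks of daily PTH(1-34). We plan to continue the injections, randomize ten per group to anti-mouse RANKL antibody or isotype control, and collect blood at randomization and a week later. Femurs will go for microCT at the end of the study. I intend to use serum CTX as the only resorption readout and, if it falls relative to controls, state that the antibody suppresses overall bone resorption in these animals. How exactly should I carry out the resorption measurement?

Dense bones with abundant osteoclasts can signal cells that are present but unable to resorb, and CTX can mislead when cathepsin K, which generates the fragment, is impaired. These are wild-type mice given intermittent PTH, however, so the phenotype is explained by high turnover with formation exceeding resorption. Their osteoclasts should degrade collagen normally, and RANKL blockade should reduce CTX by reducing their number and activity.

The skeleton also keeps responding to each injection, so fragment release can vary with time since dosing, as well as with feeding and time of day. Consistent sampling handles that. Greater bone surface and any drift during continued PTH should affect both randomized groups, and the claim concerns total resorption, which suits a circulating marker. One week should be long enough for suppression and probably too short for an immune response against the antibody to erase it.

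Serum CTX alone is therefore very likely adequate, and the plan can go ahead. At randomization and on day seven, collect blood at the same clock time after the same fast, about six hours with water available. Bleed about 24 hours after the last PTH dose and before the next, taking the baseline before any antibody is given. Roughly 100 microlitres from the saphenous vein should suffice, within local sampling limits. Let it clot, separate the serum promptly and store it at −80°C. Use a mouse-compatible CTX-I assay such as RatLaps, in duplicate where volume allows, with each animal's two samples on one plate and the groups balanced across plates.

Compare day-seven log CTX between groups with baseline log CTX as a covariate, and report the ratio with its confidence interval. A clear fall relative to isotype controls supports the statement that the antibody suppresses overall bone resorption in these animals.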